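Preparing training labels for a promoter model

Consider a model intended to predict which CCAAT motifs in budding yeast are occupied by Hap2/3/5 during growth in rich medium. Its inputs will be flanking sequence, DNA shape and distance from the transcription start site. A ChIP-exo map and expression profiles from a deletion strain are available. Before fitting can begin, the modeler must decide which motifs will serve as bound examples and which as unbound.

Distance from the start site is an input here, and errors in the labels can depend on that same distance. A Hap2/3/5 ChIP-exo map can lack about a third of occupied sites, and the misses can cluster from around 200 bp upstream to 100 bp downstream of start sites. Labeling every peakless motif unbound may therefore teach the model the assay's blind spots. These sites matter: their neighboring genes depend on the factor about as frequently as genes at sites that both ChIP and footprinting detect.

Begin by labeling motifs under convincing peaks as bound. Then divide the number of independently established targets with peaks by the total number of such targets. The nearer this ratio is to one, the more an absence tells you.

Next, and before any new experiment, look for the missed targets and motif-bearing responsive genes in another high-quality ChIP dataset. It can recover most of the misses, although it may also call many more genes overall. A motif negative in both can still be occupied.

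Give the remaining proximal motifs at factor-dependent genes a third label, unresolved. They cannot simply become positives, because the accuracy of a motif alone as a guide to binding has yet to be determined.

If known targets also remain missing, use UV damage footprinting, which requires no antibody or crosslinking. Map cyclobutane pyrimidine dimers by CPD-seq in irradiated cells and irradiated naked DNA, at roughly 30 times the conventional yeast depth. Sites need adjacent pyrimidines on either strand, which CCAAT supplies. Train a classifier on the normalized differences at known bound and presumed unbound motifs. Score the candidates, including those far from start sites, and confirm that their footprints disappear in the deletion strain. Weak footprints may go undetected.

Add confirmed sites to the bound class, draw presumed negatives from consistently peakless motifs at unresponsive genes, and leave unresolved motifs out of training.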